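Immunologists sometimes need to measure how much of one protein fragment a cell displays on its surface carrier molecules. Dividing by the total amount of carrier seems sensible. Yet rapidly degrading an abundant protein can raise that total too, probably because fragments are in short supply, and the ratio then understates the increase. In general, a reference that responds to the intervention makes a poor yardstick.

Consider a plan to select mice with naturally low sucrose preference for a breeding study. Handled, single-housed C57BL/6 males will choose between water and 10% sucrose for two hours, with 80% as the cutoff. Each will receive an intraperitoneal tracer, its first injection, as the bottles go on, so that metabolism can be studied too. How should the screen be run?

This score likewise has a denominator that the procedure can reach, and if it grows, the score falls with no change in the numerator. Sucrose corresponds to the fragment, and total fluid to the carrier. An unfamiliar injection increases water drinking, probably through stress. A mouse taking 1.8 mL of sucrose and 0.1 mL of water scores 95%, but with 0.6 mL of water it scores 75% and is wrongly selected.

The immunologist can simply report both quantities. This screen needs a trustworthy ratio, so the extra drinking must subside, and handling will not ensure that. Record three or four uninjected sessions, then give vehicle immediately before sessions on consecutive days, up to the screen. Allow about two weeks. The response can persist with alternate-day injections, but fades over several daily ones. Begin selecting only when water intake on injected days is back within its uninjected range.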